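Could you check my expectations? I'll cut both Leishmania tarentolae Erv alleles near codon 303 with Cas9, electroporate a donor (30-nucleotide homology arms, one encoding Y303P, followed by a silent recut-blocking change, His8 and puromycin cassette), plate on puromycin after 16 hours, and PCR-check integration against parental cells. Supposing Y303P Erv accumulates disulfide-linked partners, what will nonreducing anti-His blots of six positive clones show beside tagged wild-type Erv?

Your expectation depends on Y303P travelling with the tag, so consider what each step selects for. Puromycin requires the cassette, Cas9 favours loss of its target through the silent change, and PCR confirms integration. None of these requires Y303P. That substitution lies within a homology arm, outside the other edits, where it is a mismatch against the chromosome. Repair can use the matching sequence on the cassette side of it, or correct the mismatch back to tyrosine, and still give you a resistant, tagged, PCR-positive clone.

With a cut so close to codon 303, I would ordinarily expect a harmless substitution to be carried along reasonably often. But your premise makes this one unlikely to be harmless. Erv supports essential mitochondrial protein import, and it must resolve its mixed disulfides to keep working. A variant that accumulates linked partners is probably turning over poorly. Cutting both alleles tends to remove the functional backup, so true mutants may die or grow slowly. Even uncommon repairs that retain Y303 could then account for most of the colonies. Heterozygotes could survive, but the mutation would have to be on a tagged allele for you to see its adducts.

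I would therefore expect most, and quite possibly all six, to look like tagged wild-type Erv, with the same monomer and usual disulfide-linked species but no additional partner bands. That would reflect retention of Y303 and would not refute your trapping idea. Sequence the tagged alleles across codon 303 using a primer outside the donor, and check for remaining untagged copies before blotting. If the mutation is missing, express Y303P Erv-His8 as an extra, preferably inducible, copy alongside native Erv. Block thiols with N-ethylmaleimide at harvest, then look for additional high-mass bands that disappear on reduction.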